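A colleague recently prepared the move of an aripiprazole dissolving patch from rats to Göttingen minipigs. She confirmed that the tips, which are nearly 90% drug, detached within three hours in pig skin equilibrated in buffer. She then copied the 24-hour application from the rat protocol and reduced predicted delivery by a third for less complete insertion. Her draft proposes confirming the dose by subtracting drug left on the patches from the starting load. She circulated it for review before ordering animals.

The detachment test used skin soaked in buffer, and these tips are almost entirely poorly soluble drug. Thick, nonsweating skin on a live minipig probably offers much less water. Separation could take days despite success in rats, so removal at 24 hours might withdraw nearly the entire dose. A one-third discount cannot cover an error that may reach twentyfold or more.

The essential revision is a live minipig pilot of the final patch and dressing, worn for one, two and three days. Two days is only a starting guess, since supporting evidence is sparse. She should look for retained tips, assay patches, dressings and wipes, and image insertion if possible to exclude shallow penetration. Blood sampling should bracket removal closely, continue daily for a week and then become weekly.

She should adopt the briefest tolerated application that clears the tips, brings residual drug to a plateau and sustains exposure afterward. Her subtraction gives only the maximum possible dose. Absorption should come from deconvolution against intravenous data, with site skin assayed for drug still unabsorbed.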